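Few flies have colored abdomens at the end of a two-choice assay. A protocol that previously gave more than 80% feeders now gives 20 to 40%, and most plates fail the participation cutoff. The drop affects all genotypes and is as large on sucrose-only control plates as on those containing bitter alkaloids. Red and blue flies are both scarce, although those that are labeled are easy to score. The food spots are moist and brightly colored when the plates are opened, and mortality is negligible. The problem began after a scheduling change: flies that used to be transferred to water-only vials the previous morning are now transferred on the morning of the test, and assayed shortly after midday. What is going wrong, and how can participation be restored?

The flies are almost certainly not hungry enough. The new schedule cut starvation from roughly 27 hours to about 3 or 4, and recently fed flies take little of the dilute sucrose used in these assays. That explains why all genotypes and both colors are affected, even without bitter compounds.

Go back to transferring flies to water-only vials the previous morning, keeping the assay shortly after midday. If that is no longer possible, transfer them the previous afternoon, since 20 to 24 hours is usually enough. Use well-moistened tissue or 1% agar so that they stay hydrated overnight. Once you choose an interval, hold it to within about an hour and write the transfer time on each vial.

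To confirm, split one batch of control flies between the old schedule, the new one and an afternoon transfer, then test them together on three or four sucrose-only plates each. The old schedule should return to above 80% feeders, and you will learn whether the afternoon option is good enough. If participation stays low even after the full starvation, remake the food with fresh sucrose, then check that the flies are about 3 to 7 days old, held near 25°C, and transferred without crumbs of food.

Avoid compensating with more sucrose or a lower participation cutoff. Extra sugar masks bitterness, and a lower cutoff leaves you measuring only the hungriest minority. Hunger itself also shifts sweet and bitter sensitivity, so repeat the experiments run on the short schedule, including plates that passed, rather than pooling them with the earlier data.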